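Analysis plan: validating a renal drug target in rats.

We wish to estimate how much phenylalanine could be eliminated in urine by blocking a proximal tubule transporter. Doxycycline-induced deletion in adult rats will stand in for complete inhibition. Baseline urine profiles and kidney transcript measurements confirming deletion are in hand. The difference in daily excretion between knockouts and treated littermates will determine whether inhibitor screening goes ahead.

Urinary amino acids are what escapes the transporter proteins still present, and those can outlast their mRNA by weeks, especially in cortex. Early sampling could therefore reject a good target. We will collect at about five weeks, following a day 28–30 booster and a week on isocaloric normal or high-protein food, since spare capacity can mask losses. Cortical membranes, blotted separately, must show about 90% depletion (one minus the normalized knockout-to-control ratio). Because this timing derives from one mouse transporter, pilot rats will be checked at two, four and five weeks.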